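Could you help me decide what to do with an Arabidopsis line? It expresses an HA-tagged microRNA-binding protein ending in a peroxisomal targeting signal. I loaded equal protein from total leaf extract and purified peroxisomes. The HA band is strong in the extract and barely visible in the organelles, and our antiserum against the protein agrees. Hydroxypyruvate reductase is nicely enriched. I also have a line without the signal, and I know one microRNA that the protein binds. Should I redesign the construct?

Keep the construct for now. An HA-tagged protein can deliver RNA efficiently yet barely show in peroxisomes with either antibody, because its band also depends on survival and retention. The evidence is limited, so test your own line. Purify peroxisomes from both lines in parallel, in biological replicates, and probe for your microRNA. If it appears only with the signal, while both total extracts contain it and marker recovery is comparable, accept import. Blot the fusion separately, loading more peroxisomal protein than for the marker, and report both amounts.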